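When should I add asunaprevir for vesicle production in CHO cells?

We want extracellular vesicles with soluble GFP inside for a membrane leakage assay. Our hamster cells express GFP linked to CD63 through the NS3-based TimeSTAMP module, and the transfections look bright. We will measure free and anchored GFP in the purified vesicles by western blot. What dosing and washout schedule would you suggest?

Cleavage of this linker essentially stops by the time vesicles are purified, and those made in asunaprevir remain nearly all fusion even after washout and days of warmth. Leave the drug out altogether. Cutting is apparently slow enough for some GFP to get packaged first. Collect about 48 hours after transfection, purify, and use or freeze. If you need more free GFP per particle, try a DnaB mini-intein linker with C1A and S155D. I am extrapolating from Cre in human cells, so blot equal particle numbers before and after 24 hours at 37 °C to check.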